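A condition imposed on unlike materials favours whichever it happens to suit. Chemists comparing light-driven catalysts often use a solvent rich in DMSO, so that iridium complexes will dissolve. A rival catalyst, deazaflavin, oxidises that solvent under illumination and decomposes faster as a result. It looks mediocre, although it works rapidly in aqueous buffer. The preparation has helped to decide the ranking.

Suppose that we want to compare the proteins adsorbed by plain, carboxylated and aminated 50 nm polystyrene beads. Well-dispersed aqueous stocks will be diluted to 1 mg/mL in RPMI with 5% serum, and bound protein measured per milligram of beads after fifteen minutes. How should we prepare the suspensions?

Three different surfaces need mixing, and a single method may serve them unequally. Here mixing corresponds to the solvent, and any bead that clumps under it to the disadvantaged catalyst. Clumping could hide surface area, which we might misread as weak protein binding.

Which bead suffers has to be learned by measurement. Sonication that suits plain and carboxylated beads aggregates aminated ones in this medium, for unknown reasons. Vortexing leaves them mostly single at first, despite a near-zero zeta potential. Split each dilution, vortex one half, sonicate the other, and measure both immediately by light scattering alongside a medium blank. Adopt for each type the gentlest treatment giving one main peak near the bead size and a polydispersity index around 0.2 or lower.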